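A pharmacologist would naturally assume that equal doses make a fair contest between related drugs. Yet I read that in newborn mice with brain injury, semaglutide can drive blood sugar down at a dose where exendin-4 does not. That probably cancels its protection, making a useful drug look ineffective.

What I take from this is that one setting can lie inside one candidate's working range and outside another's. Now for my own next job.

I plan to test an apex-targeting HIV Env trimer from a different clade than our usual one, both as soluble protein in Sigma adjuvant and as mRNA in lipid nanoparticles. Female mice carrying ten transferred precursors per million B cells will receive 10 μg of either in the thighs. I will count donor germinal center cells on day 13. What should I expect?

I too am imposing one choice on two things that may tolerate it differently. My matched route is their matched dose, and the protein could be my semaglutide, although blood sugar has nothing to do with it and lowering the dose is not the remedy.

The established apex trimer in this adjuvant hardly recruits rare precursors from muscle, but does so intraperitoneally. It may lose its shape after intramuscular delivery, though that is untested. For my trimer, I can only suspect that mRNA will respond and protein will look blank, tempting me to abandon a sound immunogen.

I will therefore pilot both routes. My test of protein priming will be 10 μg in 200 μL of equal parts PBS and adjuvant, given intraperitoneally, with spleens taken on days 8 and 13. Thigh-injected protein, read in inguinal nodes, becomes the route control. If muscle is the obstacle, specific donor cells and serum IgG should appear mainly in the intraperitoneal group.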